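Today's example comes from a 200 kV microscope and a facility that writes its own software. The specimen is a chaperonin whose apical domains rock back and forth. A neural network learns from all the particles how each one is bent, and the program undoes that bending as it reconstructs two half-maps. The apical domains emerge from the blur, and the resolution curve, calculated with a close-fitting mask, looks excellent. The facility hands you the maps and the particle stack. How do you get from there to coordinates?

Notice that one learned deformation model served both halves, just as in 3D Flex. It may have put matching noise into them. If that noise sits mostly in the solvent, your mask has cut away the evidence. Noise substitution won't settle this, because it corrects for correlation caused by masking.

First, make a control by running a conventional, gold-standard focused refinement of the same particles.

Second, calculate the Fourier shell correlation from each pair of unfiltered half-maps, once with no mask and once with the same tight mask. In each shell, it is Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²), where F₁ and F₂ are the halves' Fourier coefficients.

Third, and this matters most, follow the unmasked curves right out to Nyquist. They should drop earlier than the masked ones and stay near zero. A late plateau, bump or rise that the control lacks suggests overfitting, so write down where it starts. If both have it, look for a common cause, such as duplicate particles.

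Fourth, compare local resolution and density between maps, taking the core and each apical domain separately.

Fifth, choose your target. With a clean unmasked curve and better density, you can refine against the flexible map to its local resolution. With a suspect curve, distrust everything at or finer than the onset. Keep that map only for mobile domains resolved at clearly coarser resolution, and low-pass filter it to their local resolution or slightly coarser. Fit known or predicted structures with distance restraints, leaving side chains uninterpreted. Then refine the complete model against the conventional map, keeping reference restraints.

Finally, check that the helices match the filtered density, and calculate the model-map correlation curve against the conventional map. Report both half-map curves and which map supported each region.

We don't know how often this happens or how much it affects protein density, so check every reconstruction. Even a clean curve doesn't prove a map unbiased.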